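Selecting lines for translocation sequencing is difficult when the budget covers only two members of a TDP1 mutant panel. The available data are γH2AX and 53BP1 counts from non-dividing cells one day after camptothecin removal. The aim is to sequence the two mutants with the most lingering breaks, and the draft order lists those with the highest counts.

Hold the order, because it may omit your most damaged mutant. Some genotypes can lose both markers without rejoining their DNA, and the markers' shared pathway makes their agreement weak reassurance.

To fix the shortlist, perform neutral comets across the whole panel, including wild type, empty vector, and every low-count mutant. Collect treated and vehicle samples at washout and 24 hours in at least three independent experiments, keeping tails unsaturated and tallying apoptotic comets separately. Sequence the two mutants whose mean tail moments most exceed their vehicle controls at 24 hours.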